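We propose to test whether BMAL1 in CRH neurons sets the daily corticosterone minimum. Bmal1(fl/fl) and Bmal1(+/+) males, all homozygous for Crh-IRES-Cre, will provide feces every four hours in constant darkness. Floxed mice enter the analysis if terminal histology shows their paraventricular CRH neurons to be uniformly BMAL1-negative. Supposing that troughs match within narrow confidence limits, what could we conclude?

Reviewer's comment: Most readers will worry about light masking a defect, but collection is in darkness.

I paused instead over drawing a negative conclusion from a tool that might skip cells. In freshly injured hearts, a fluorescent reporter overlooks most activated fibroblasts, probably by lagging, and so blurs real differences. For such blurring to occur here, some target neurons must retain BMAL1. That can happen with one copy of Crh-IRES-Cre, which may leave corticosterone rhythms normal, although reports vary and each colony needs staining.

These mice, however, carry two copies, the dose at which deletion can succeed, and the entry criterion already checks it cell by cell. The comparison group also controls for the double insertion. Proceed as written, and read matching troughs as showing that the minimum in these males does not require BMAL1 in paraventricular CRH neurons.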